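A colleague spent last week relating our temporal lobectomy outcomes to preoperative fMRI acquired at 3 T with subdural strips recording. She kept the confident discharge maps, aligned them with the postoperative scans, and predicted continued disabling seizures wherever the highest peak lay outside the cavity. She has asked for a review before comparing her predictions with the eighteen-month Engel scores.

Divide the spared-peak maps according to whether any significant cluster was resected, and keep the failure prediction only where none was. Signal loss around contacts may demote the true focus, and patients often do well after a weaker cluster is removed, so her rule is too pessimistic. She should label those maps, and partial overlaps of the main cluster, indeterminate, then test only peak removed against nothing removed. Published experience is sparse and inconsistent, so she should also run the pooled version to check the difference here.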